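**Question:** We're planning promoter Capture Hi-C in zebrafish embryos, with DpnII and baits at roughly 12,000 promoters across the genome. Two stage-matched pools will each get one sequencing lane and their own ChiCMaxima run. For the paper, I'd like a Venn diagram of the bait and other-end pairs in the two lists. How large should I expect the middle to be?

**Best answer:** A Venn diagram treats positions as either identical or unrelated, while yours will be estimated from scattered counts. A hill surveyed that thinly seems to have its top in a different place on each survey.

Your ligation products will be spread over a great many small DpnII fragments. One contact could therefore be called on nearby fragments in the two pools and end up in both outer parts of the diagram, making similar embryos look different.

I'd suspect a small middle. In promoter capture, good replicates can share under 10% of exact ChiCMaxima calls, against roughly half for GOTHiC, whose loops aren't necessarily more accurate. Reports from different labs conflict, and I wouldn't assume that those rates carry over to zebrafish.

To find out, plot the distance from each call to the closest call for the same bait in the other pool. Shifted peaks should produce a pile-up at short distances and coincide in overlaid, smoothed profiles. Choose your matching tolerance from that plot. Start at 20 kb, which can also work with four-base cutters, though it won't separate neighbouring enhancers. Then publish exact and tolerant overlap together, stating the denominator.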